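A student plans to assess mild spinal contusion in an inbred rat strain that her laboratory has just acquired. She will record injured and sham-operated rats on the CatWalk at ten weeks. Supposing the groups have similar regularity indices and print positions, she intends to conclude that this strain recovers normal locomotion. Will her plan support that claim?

**1. The usual approach equates sham-like coordination with recovery, but an insensitive measure gives the same result. Where does that happen?**

It happens in male A/J mice eight weeks after mild contusion. Both readouts can miss a deficit that support timing and open-field scores reveal. Poor sham gait probably masks the print position effect, and possibly the regularity effect. In these rats, that is a risk to check.

**2. How should she check?**

She should record at least three uninterrupted crossings each, with speeds, from a few rats before surgery and from shams at ten weeks, ideally beside a familiar strain. With correctly labelled prints, poor scores at matched speeds indicate a strain difference. Poor scores only on slow crossings implicate speed.

**3. What should she do if the baseline is poor?**

She should first try girdle support (both forepaws or both hindpaws alone) and four-paw support, confirming that they separate injured rats from same-strain shams and adjusting for speed. Whatever the baseline, she should add the rat Basso, Beattie and Bresnahan scale and claim recovery only if it agrees with the gait results.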